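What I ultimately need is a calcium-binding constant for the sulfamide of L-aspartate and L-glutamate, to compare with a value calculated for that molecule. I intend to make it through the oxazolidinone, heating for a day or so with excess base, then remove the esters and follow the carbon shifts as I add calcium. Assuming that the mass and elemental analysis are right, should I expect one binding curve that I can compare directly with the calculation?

Titration data reflect everything in the tube, and this synthesis can put two diastereomers there. Both would pass mass and elemental analysis, yet they need not bind calcium equally. I might get two sets of moving signals, or overlapping ones that fit a plausible curve. If I ignored the smaller set as an impurity, I could get both the ligand concentration and the free calcium wrong. So the composition has to be settled first.

I will make a reference from D-aspartate and L-glutamate esters and spike it into a portion of my product. That will identify any second species and show whether my NMR or HPLC method resolves it. I will examine both crude and purified material and check the enantiopurity of the esters.

I will also compare ratios early and late in the heating and after deprotection. Hot base is a possible culprit, but so are the other steps. A rise marks the step responsible, and a constant ratio points further back.

With one diastereomer, I can keep the route. With a mixture from enantiopure esters, my first attempt will be the full chloride procedure:

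1. I reflux (S)-dimethyl aspartate hydrochloride (25.32 mmol) and sulfuryl chloride (84.40 mmol) in acetonitrile (13 mL) for 24 hours with no base, then isolate the crude sulfamoyl chloride.
2. I mix that chloride (4.00 mmol) with (S)-dimethyl glutamate hydrochloride (4.39 mmol) in dichloromethane (30 mL), cool it in ice and add triethylamine (5.38 mmol).
3. After 30 minutes at room temperature, I wash and chromatograph.
4. I hydrolyse the ester (1.26 mmol) in THF (10 mL) with 1 M methanolic LiOH (10.0 mL) at room temperature, acidify to pH 3, purify on C18 and crystallize the tetrasodium salt.

That route gives one set of carbon signals after purification, although routine NMR can miss a little epimer. I will measure the ratio again and titrate only a batch that shows a single diastereomer.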